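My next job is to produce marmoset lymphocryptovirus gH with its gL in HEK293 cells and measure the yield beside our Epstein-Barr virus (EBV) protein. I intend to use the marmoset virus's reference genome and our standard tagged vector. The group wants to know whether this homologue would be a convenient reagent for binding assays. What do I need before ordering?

I need to know how well supported the coding sequence is, since checking the delivered gene will only show that it matches my order.

The precedent is in the rhesus virus. Its RefSeq gH, from NC_006146.1, differs near residue 614 from gH in PX501811, an infectious clone of the same strain. The change is small and in frame, yet the RefSeq version reportedly gives far less protein from mammalian constructs. That concerns rhesus gH, and makes my marmoset reference neither faulty nor safe.

I can still borrow the check. I'll search for an independently determined sequence of the same strain, translate both genes and read every mismatch and gap, because an identity score would hide a short replacement. Where they disagree, I'll examine the supporting evidence before choosing. I won't transplant the rhesus segment.

If they agree, or there is no second sequence, I'll order the reference version, note its source and run a small pilot, reporting the yield as that of this particular construct.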